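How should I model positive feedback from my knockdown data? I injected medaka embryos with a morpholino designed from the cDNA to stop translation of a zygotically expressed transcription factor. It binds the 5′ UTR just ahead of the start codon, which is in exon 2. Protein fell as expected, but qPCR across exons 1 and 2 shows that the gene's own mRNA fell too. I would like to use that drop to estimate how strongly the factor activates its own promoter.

Fitting that drop now could turn a splicing defect into a feedback loop that does not exist. Your assay counts correctly joined exons, and the oligo may prevent their joining.

Locate the target in the genome. If it lies wholly in exon 2 and that exon is internal, skipping is possible, as it would be even over the start codon. If it bridges exons 1 and 2, a run of about 12 matching bases may cause intron retention. Support for the latter is slim, so test your own embryos.

At your experimental dose, run RT-PCR from exon 1 to exons 2 and 3, adding an intronic primer if the intron is long. Look for both shortened and lengthened products. A lengthened one must withstand DNase, depend on reverse transcriptase and be enriched over control-injected siblings. Sequence whatever is new. Faint bands still matter, because abnormal transcripts may decay quickly.

Fit the feedback term only once a non-overlapping morpholino, with no detectable effect on splicing, reproduces the mRNA drop.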